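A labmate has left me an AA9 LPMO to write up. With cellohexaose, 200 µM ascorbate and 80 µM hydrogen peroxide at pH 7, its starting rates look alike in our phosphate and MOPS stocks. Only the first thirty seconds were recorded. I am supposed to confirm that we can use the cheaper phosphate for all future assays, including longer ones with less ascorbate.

Matching slopes cannot settle this. Phosphate can slow some LPMOs' copper reduction around tenfold, unnoticed because each reduction supports many cleavages. Less ascorbate could make that step limiting. Phosphate can also inactivate the enzyme sooner, which short traces may miss. Evidence is sparse, so I must check ours.

In both buffers, I will measure reduction by anaerobic stopped-flow fluorescence, compare initial rates down to 25 µM ascorbate, and run curves to completion. If one stalls with peroxide left and fresh enzyme restarts it, I will record inactivation separately from rate.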